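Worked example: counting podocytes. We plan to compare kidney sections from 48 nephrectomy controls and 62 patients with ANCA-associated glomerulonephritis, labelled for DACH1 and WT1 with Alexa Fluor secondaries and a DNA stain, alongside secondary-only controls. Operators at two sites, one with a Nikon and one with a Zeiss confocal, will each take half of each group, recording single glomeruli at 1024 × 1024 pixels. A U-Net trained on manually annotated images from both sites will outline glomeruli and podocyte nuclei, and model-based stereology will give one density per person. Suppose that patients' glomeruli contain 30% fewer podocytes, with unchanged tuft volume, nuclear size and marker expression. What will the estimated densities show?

Let's imagine we got the wrong answer despite clean secondary-only controls, and work backwards. Those controls cannot see spatial calibration. An image of 1024 × 1024 pixels has no fixed physical size, and the two confocals may also differ in optical section thickness. Both feed into the stereology, so an error could shift one site's densities substantially. But each site takes half of each group, so a multiplicative error affects patients and controls alike and cancels in their ratio. We would get extra scatter and biased absolute values, which using each instrument's true pixel size and section thickness prevents.

Next we ask whether we could count patients' podocytes less efficiently. Smaller nuclei would appear in fewer sections, and dimmer ones would escape the network, but we have stipulated unchanged size and marker expression. Crescents and inflammatory cells could still confuse the outlines. To erase the difference, though, we would need to overestimate density by about 43% in patients alone. With two podocyte markers and training on manual annotations from both sites, an error of a few percent is much more plausible.

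Finally, density is number divided by volume, so swollen or shrunken tufts could mislead us. Here tuft volume is unchanged, and the loss in number passes straight through to density.

We should therefore find estimated densities about 30% lower in patients, or roughly 0.7 times the control value. Individuals will overlap, and the sites may differ in absolute level, but both should show about the same proportional deficit.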